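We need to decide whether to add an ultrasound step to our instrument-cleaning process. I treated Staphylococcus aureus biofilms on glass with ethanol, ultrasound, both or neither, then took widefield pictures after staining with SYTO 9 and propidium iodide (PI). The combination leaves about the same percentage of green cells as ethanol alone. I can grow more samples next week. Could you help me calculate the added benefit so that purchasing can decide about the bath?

Hold the decision until you know what the green cells are. Besides nucleic acids, SYTO 9 labels something at the cell boundary, and PI does not remove it. Damaged cells whose nucleic acids appear to be gone become PI-negative rings that look solid in widefield. If ultrasound produces more of these, its benefit could be hidden. For now, describe green as the most survival, and red as the least damage, that the imaged cells could have.

1. Repeat all four conditions with a killed control, and use structured illumination microscopy to distinguish boundaries from centres. This step matters most.
2. Examine each channel by itself, since overlays can conceal double staining. Record green centres without PI as I, red centres with or without green edges as R, and hollow green rings without PI as H. Both R and H are damaged.
3. Look for red shells surrounding green centres. They suggest extracellular nucleic acids on intact cells and exaggerate damage. If they are frequent, withdraw the limits above.
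4. Compute I/(I+R+H) for each condition. Ordinary counting multiplies this by 1+H/I, so a hollow share of one fifth of green cells would mean a 1.25-fold overestimate. Never borrow one treatment's correction for another.
5. On a fresh sample, image the same cells after DAPI, then PI, then SYTO 9. Empty cells should emerge only at the end. SYTO 9 goes last because 405 nm light excites it too. FM 1-43 can confirm the rim's position.
6. Divide the combination's intact fraction by that for ethanol alone. A ratio reliably below one indicates added damage. Back it with colony counts, because intact cells need not be viable. Normal shapes in scanning electron micrographs would not settle this.

The rim observations are qualitative, mostly from one ethanol-treated strain, and other labs report mixed results. Confirm them with your treatments and dye concentrations before advising purchasing.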